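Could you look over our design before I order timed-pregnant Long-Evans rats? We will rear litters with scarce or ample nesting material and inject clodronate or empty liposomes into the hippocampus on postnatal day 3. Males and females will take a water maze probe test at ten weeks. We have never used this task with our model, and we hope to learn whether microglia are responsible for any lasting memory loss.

Expand to eight groups by crossing both nesting conditions with no injection, saline, empty liposomes and clodronate. Newborn microglia swallow empty liposomes and can be changed by them. With your four groups, memory loss that needs poor nesting plus liposomes or surgery would look exactly like memory loss from poor nesting alone.

For each treatment and sex, calculate the scarce-nesting mean minus the ample-nesting mean. Compare these using interaction contrasts and confidence intervals, allowing for litter.

- Matching deficits in the three controls that diminish with clodronate support microglial involvement in stress itself.
- A deficit restricted to empty liposomes suggests that the vehicle contributes.
- A deficit with saline and empty liposomes, but absent without injection, implicates the procedure.

Reserve some saline and empty-liposome pups for histology about 24 hours after injection. Score the percentage of unbranched microglia, counting a shift either way. Also establish how long depletion lasts and whether it harms unstressed rats.

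Evidence for a combined challenge is slim, and your added behavioral groups will test it directly.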